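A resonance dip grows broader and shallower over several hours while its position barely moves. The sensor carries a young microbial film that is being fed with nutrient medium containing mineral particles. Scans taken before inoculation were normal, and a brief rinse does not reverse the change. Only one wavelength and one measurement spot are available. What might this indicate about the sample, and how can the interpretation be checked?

Most likely, mineral particles are accumulating in the film close to the gold and scattering or absorbing light. That damps the resonance, whereas uniform, transparent growth would mainly shift it. Loosening of the film can offset the angle rise from added particles, so follow the reflectivity at the minimum over time, using unscaled scans. Surviving a rinse suggests the particles are trapped or attached.

The next candidate is patchy growth, since microcolonies scatter light and the spot averages areas with different resonance angles. This tends to subside as colonies merge, while damping by trapped particles should persist. Damage to the metal is less likely, although normal starting scans do not exclude it.

The quickest check is to mark the measurement spot and examine it, still wet, under a microscope. Reflected light or dark field shows mineral deposits and pinholes, while a DNA stain shows the cells. Before removing the sensor, save the full scans and compare their width, depth and critical angle edge. An unchanged edge argues against a change in the bulk liquid or alignment.

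Next time, run an inoculated sensor without particles and a sterile one with the complete medium. Broadening without particles implicates growth, broadening on the sterile sensor shows direct deposition, and broadening only with both suggests capture by the film. If neither control is conclusive, clean the original sensor and rescan in buffer. Recovery rules out metal damage.

One wavelength at one spot cannot reliably separate absorption from scattering or patchiness, so use elemental analysis of the digested film if you need the amount of mineral.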